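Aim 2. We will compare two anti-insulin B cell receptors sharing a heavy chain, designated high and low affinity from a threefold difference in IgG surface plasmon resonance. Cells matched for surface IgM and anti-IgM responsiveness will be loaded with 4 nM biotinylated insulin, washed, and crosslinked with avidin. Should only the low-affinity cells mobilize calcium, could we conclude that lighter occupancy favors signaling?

The obvious objection, that one population simply cannot signal, is met by your anti-IgM matching. My concern is that the explanatory variable is inferred from a different preparation. A label assigned in one molecular setting may be false in another, and the interpretation then inverts with it.

"High" and "low" describe your soluble IgGs. As surface IgM, anti-insulin clones this close can trade places, although the evidence is sparse and the mechanism unknown. Your "low" cells might just carry more insulin after washing, the opposite of your conclusion.

Soluble affinity cannot establish which receptor is more occupied, even with monomeric antigen and equal expression. Please titrate insulin on both populations from 0.1 nM to saturation, using identically timed washes, and report background-subtracted binding at 4 nM as a fraction of maximum. Add dissociation half-lives in excess unlabeled insulin. Assign "high" and "low" from those cellular measurements before interpreting the calcium traces.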